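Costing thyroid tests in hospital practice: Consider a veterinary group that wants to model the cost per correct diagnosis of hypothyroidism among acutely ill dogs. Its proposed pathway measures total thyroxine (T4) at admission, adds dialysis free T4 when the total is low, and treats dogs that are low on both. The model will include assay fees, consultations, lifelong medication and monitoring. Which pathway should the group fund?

Illness can lower both measurements, so the model must count needless lifelong treatment. Multiply the number of non-hypothyroid dogs with low total T4 by (1 − s) and by lifetime treatment cost, where s is their probability of normal free T4. Figures covering all sick dogs overstate s. Because laboratories differ, obtain the local subgroup value, modelling the reported span of roughly 0.40–0.97 meanwhile. Fund a pathway that confirms lows after recovery, two to four weeks after discharge, and pay for inpatient free T4 only if local s is high.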